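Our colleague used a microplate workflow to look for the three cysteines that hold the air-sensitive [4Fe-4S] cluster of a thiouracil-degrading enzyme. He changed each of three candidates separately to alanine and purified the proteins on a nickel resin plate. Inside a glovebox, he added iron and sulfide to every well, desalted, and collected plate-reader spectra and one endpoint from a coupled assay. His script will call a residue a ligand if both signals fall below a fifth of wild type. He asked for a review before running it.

The script could reject all three true ligands. Every well was read after reconstitution, which can apparently fill a site that holds its cluster poorly in cells or air. A single variant may then absorb almost like wild type and keep about two-thirds of its activity. The first two changes below matter most.

1. Add the three pairwise doubles and the triple. Replace the cutoff with a test for progressive loss, and treat the triple as the candidate cluster-free control.
2. Read fresh eluates in a UV-transparent plate before adding iron, keeping air exposure equal across wells. Subtract buffer blanks and calculate relative occupancy as variant A410/A280 divided by wild-type A410/A280. A single substitution should show its clearest spectral defect here, perhaps losing half the signal.
3. Reconstitute every protein identically, desalt, and read again at matched concentrations and volumes. Compare each variant with its earlier value. Include the triple to measure nonspecific absorbance.
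4. Assay equal amounts of protein and plot the results on one axis. Use enough replicates to resolve a 30% decrease, and load more variant only if a pilot gives little signal.
5. Vary enzyme amount and reaction time to find the linear range. A lone endpoint in a coupled assay can compress real differences.
6. If another cysteine lies near the site, replace it alone and together with the neighboring candidate. A sharp extra loss in the pair suggests that it stands in for that ligand.
7. Check that the doubles and triple remain folded. Confirm cluster type by iron and sulfide analysis and EPR, since absorbance cannot establish it.

This tolerance is documented in few proteins, and one substitution does inactivate many iron-sulfur enzymes. The full series will show how his enzyme behaves, although activity in a reconstituted well will not establish function in cells.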